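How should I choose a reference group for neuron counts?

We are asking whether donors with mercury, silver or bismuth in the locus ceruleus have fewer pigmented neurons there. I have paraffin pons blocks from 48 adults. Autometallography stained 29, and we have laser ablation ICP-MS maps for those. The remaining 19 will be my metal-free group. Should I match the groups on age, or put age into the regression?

Most people would go straight to adjusting for age, trusting that the more sensitive test has cleared those 19. But autometallography develops only reactive inorganic deposits, whereas ablation responds to an element in any chemical form. In this nucleus, be prepared for half or more of your reference donors to show a metal, usually silver. That could hide a real difference in neuron counts, however you handle age. Establish the groups first.

1. Map the 19 as well, using sections adjacent to the stained ones. Compare the same side, because left and right can differ.
2. Confirm that each staining run had a known positive and a counterstain-only slide to distinguish neuromelanin. Score the percentage of neurons holding ten or more grains.
3. Acquire silver-107, mercury-201 and bismuth-209, plus phosphorus for cellularity. A 7 µm section and a 50 µm spot will do. Find the nucleus from the stained neighbour, since iron does not reliably mark it.
4. Read the maps blind to staining, with thresholds from blanks and surrounding tissue. Accept signal that follows anatomy, and distrust cut edges. Check questionable silver against silver-109 and processing blanks.
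5. Sort donors into both positive, stain only, map only and neither. Divide the map-only count by 19 and attach a binomial interval to show how often a negative stain misled you.
6. Before calling the grains in any double-positive donor silver, treat an adjacent section with potassium cyanide under your lab's safety procedures and restain. Loss supports silver, and persistence indicates mercury or bismuth.

Use the double negatives as your reference, labelled "metal undetected", and then adjust for age. Stain-only donors remain positive, since their deposits are probably too sparse to map. Recheck your power with the smaller reference group. My "half" rests on limited evidence, mostly from multiple sclerosis tissue, so rely on your own fraction from step 5.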